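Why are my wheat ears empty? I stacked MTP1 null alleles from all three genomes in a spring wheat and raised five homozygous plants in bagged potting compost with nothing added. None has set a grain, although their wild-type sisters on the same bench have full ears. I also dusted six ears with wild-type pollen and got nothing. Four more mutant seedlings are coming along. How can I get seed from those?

The likely cause is zinc toxicity. Without MTP1, the zinc already in compost reaches the flowers and sterilises both sexes, which explains your failed crosses. Even soil with half as much zinc gives no selfed grain, however healthy the plants look.

Wash every trace of compost off your seedlings' roots now, because a plug carries zinc along. Replant in equal volumes of sand and perlite, and give an otherwise complete feed containing just 0.005 µM ZnSO₄ three times weekly until maturity. This rescue rests on few plants of one cultivar, so compare seed set with sisters treated identically.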